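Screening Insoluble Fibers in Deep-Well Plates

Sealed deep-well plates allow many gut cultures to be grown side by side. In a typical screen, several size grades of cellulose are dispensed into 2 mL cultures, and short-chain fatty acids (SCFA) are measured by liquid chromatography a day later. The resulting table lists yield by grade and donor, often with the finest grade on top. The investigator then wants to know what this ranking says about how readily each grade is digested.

A solid can influence a culture without being digested. Glass beads can modestly raise SCFA production, and fine beads raise it more than coarse ones. This can persist for 24 hours in 5% glucose, despite abundant sugar and acidification. Attachment sites or separate niches may be responsible, although the mechanism is unproven. A screen therefore needs inert particles before its ranking is attributed to nutrient access.

1. Dispense 20 mg of each cellulose grade into 2 mL of minimal medium with 0.05% glucose, and include cellulose-free wells. The trace sugar supports a broader community without overwhelming the fiber.
2. In other wells, place washed beads of matching diameters at several masses from 0 to 500 mg.
3. Supply bead wells and their particle-free controls with identical soluble carbon. This step is essential, because a starved community makes too little SCFA to reveal a physical effect. Use 5% glucose and also a concentration that yields about as much SCFA as the cellulose.
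4. Inoculate every condition at 1% from overnight cultures of the same five or more donors. Incubate anaerobically at 37°C for 24 hours.
5. Fit SCFA ~ bead size + bead mass + (1 | donor), which keeps donor variation from obscuring a small response. Check that the effect rises with mass and falls with diameter.
6. Measure pH in inoculated and sterile wells, and repeat with another bead material. Alkali leaching from glass could create the same trends.
7. Compare the fine-minus-coarse differences for beads and cellulose at similar surface area. For spheres, area = 6 × mass / (density × diameter). Any subtraction is approximate because carbon supply, shape and surface chemistry differ. Never subtract a 500 mg bead response directly from a 20 mg fiber response.

The supporting evidence is narrow and laboratories have obtained mixed results, so establish the effect's size in your own plates. Yield matching, area matching and the leaching checks have yet to be validated. The ordering also does not extend to stool measurements, where smaller particles accompany lower SCFA, probably because slow transit increases both breakdown and absorption.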